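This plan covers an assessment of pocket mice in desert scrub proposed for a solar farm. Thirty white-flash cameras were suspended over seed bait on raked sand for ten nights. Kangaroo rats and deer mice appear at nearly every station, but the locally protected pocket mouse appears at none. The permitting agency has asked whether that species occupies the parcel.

Each image results from an animal choosing to enter a station, so a busy camera can still miss a resident species that stays away. With Julia Creek dunnarts, similar cameras can yield roughly a tenth of the nightly detections of box traps. Results from other labs are mixed, and cameras are better for many species, so we will check performance for our pocket mouse directly.

We will alternate cameras and box traps on known occupied plots, withdrawing camera bait during trapping and noting traps filled by other rodents. For each method, p will be independent target detections divided by working trap-nights. Camera events must be ten minutes apart. Other rodents will contribute nothing to p.

We will then report P = 1 − (1 − p)^300 for the parcel, recalculating with Poisson limits and with ambiguous images included. If P falls below our chosen threshold of 0.95, the survey will be inconclusive. Follow-up will use the better method for at least ln(0.05)/ln(1 − p) trap-nights, spread across plots and sessions because patchiness makes that minimum optimistic.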